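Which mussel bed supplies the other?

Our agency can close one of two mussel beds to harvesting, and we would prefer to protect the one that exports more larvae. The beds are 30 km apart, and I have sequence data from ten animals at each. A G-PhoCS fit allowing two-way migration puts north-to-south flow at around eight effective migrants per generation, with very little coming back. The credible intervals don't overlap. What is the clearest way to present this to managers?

Best answer: Tell them that the beds appear well connected genetically and that this fit cannot identify a source.

With more than about one migrant per generation, populations approach panmixia, which probably erases most evidence of who moved where. G-PhoCS may favour northern export in one chain and southern export in the next. Your intervals describe only the explanation this chain settled on, and no established correction exists.

To see whether you can say more, obtain three or more chains from different seeds. For each, southward Nm is the scaled southward rate M times the southern bed's θ, over 4. Northward Nm uses the northward rate and northern θ. Display the chains side by side, and label any highest-across-runs summary as a maximum, since it leans upward.

Even agreement needs a simulation check, particularly as the evidence for the threshold is narrow. Mimic your population sizes, split time and sampling, impose one-way and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10, and repeat your analysis several times on each. Name a source only if your chains agree, known directions are recovered and balanced cases stay balanced.

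Meanwhile, check connectivity with FST and base the closure on other evidence.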